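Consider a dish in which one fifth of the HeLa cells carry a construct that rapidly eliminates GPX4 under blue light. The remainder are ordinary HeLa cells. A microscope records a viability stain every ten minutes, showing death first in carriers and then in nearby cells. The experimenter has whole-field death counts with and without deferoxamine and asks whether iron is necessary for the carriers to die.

Let C and N be the fractions of carriers and noncarriers dead at a given time. The whole-field fraction is then

D = 0.2C + 0.8N.

Blocking spread lowers N, and hence D, even if C never changes. We must therefore measure C itself, locating carriers before light destroys their fluorescent label.

Next, C probably depends on iron inside cells, while N also depends on iron at their surface. Deferoxamine mostly removes the latter, and its uptake is so slow that extra hours may leave C untouched. An unchanged C thus fits either iron independence or inaccessible iron.

Separating those explanations requires a permeable chelator. Apply 100 µM 2,2′-bipyridyl before and throughout imaging, with 0.1% DMSO as reference, and calculate

Δ = area under C(t) with DMSO − area under C(t) with bipyridyl.

A reproducibly positive Δ supports iron dependence, provided GPX4 still disappears. Since other metals also bind bipyridyl, corroborate with 3–5 µM ferrostatin-1 added before light.

The iron's location is inferred, and reports conflict, so test this reasoning by measuring C under both chelators.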